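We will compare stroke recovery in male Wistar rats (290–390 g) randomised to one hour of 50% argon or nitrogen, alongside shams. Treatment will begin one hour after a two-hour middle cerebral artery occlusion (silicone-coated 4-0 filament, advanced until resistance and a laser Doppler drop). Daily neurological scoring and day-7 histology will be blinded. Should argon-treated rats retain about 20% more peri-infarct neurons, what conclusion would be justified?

The obvious reading is that delayed argon preserves peri-infarct neurons. A filament can occasionally perforate an artery, and the resulting subarachnoid haemorrhage also lowers the Doppler signal. To create a false benefit, however, such bleeds would have to cluster in the nitrogen group. Silicone coating makes perforation uncommon, insertion precedes treatment, and allocation is random, so an occasional bleed would add scatter without systematically favouring argon. Substantial bleeds also usually reveal themselves through early death or at brain removal. The straightforward reading therefore holds: provided the confidence interval excludes no difference, we will conclude that delayed argon improved day-7 peri-infarct neuronal survival by about 20% in this model, with functional recovery judged from the neurological scores.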